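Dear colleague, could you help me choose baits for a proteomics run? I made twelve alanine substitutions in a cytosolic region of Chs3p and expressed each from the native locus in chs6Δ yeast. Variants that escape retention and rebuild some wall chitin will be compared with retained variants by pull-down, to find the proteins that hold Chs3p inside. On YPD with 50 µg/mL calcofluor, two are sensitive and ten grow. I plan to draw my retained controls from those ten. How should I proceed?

Please retest all twelve before assigning baits. Partial restoration can look fully resistant on your plates, and a leaky variant among the retained controls would blur the binding differences you want.

Use synthetic complete agar containing 70 mM potassium phosphate, pH 7.0, and 50 µg/mL calcofluor. Add sterile buffer after autoclaving and then the dye, so that it stays in solution. Cells reportedly build more chitin on this medium. Stronger YPD plates can resolve large differences between CHS3 alleles in one host, but yours may be subtle, and 100 µg/mL can inhibit trafficking mutants without any chitin gain.

This approach has had little testing, so first find the lowest dose at which the weak positive chs6Δ apl6Δ falls behind chs6Δ and the nonspecific control chs6Δ apl1Δ does not. Spot tenfold dilutions with and without dye, and examine them after two and three days at 30°C.

Treat repeatable, dye-dependent inhibition as possible escape. Before booking the instrument, measure chitin in both bait groups against chs6Δ, and check surface delivery by fractionation.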